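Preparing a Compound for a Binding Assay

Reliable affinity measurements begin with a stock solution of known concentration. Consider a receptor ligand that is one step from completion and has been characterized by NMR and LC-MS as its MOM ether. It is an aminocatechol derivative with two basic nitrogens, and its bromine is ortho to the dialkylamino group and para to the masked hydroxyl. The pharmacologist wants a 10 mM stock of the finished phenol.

The choice of acid determines what this stock contains. On so activated a ring, HCl can replace bromine with hydrogen or chlorine, whereas HBr probably lets lost bromine return. Slowly add acetyl bromide (0.30 mL per mmol) to the free base in dry methanol (0.1 M) at −60 °C. Stir for 30 minutes, then about 12 hours at room temperature, and evaporate to the hydrobromide. Precedent is limited, so start small and check conversion and both side products by LC-MS. Establish the salt's formula weight by halide analysis before weighing out the stock.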